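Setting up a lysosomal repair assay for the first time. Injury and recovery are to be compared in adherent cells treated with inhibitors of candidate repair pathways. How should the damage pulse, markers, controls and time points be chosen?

I'd pulse with 1 mM LLOMe for 10 minutes, wash twice, and follow recovery. Pilot 0.25 to 1 mM first, choosing the lowest dose that removes most LysoTracker signal yet allows recovery.

Use LysoTracker Red (50 nM, present throughout) as the main readout, measuring before injury and at 0, 15, 30, 60, 120 and 240 minutes after washout. Stain parallel wells for CHMP4B or ALIX at 10 to 30 minutes for repair, and galectin-3 for larger ruptures. Galectin clearance mostly reflects slower lysophagy.

Include vehicle, inhibitor-only and no-washout wells, plus combined ALIX and TSG101 knockdown as a repair-defective control.

Add inhibitors at washout where possible, because LLOMe needs cathepsin C and pretreatment can reduce the injury itself. Confirm hits by dextran retention, since blocking acidification mimics failed repair.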